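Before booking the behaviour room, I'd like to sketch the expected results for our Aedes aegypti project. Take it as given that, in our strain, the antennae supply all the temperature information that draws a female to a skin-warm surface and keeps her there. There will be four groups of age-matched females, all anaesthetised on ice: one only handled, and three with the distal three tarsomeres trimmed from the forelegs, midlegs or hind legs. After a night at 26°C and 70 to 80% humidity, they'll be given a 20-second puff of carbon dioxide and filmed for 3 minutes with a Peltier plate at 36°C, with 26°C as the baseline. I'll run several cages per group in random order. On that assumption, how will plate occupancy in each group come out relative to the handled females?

Plate occupancy depends on a female flying, finding the warmth, landing and holding on. Your assumption leaves her temperature sensing intact in every group, so trimming could only act through the other steps.

Grip is the main concern, because the distal tarsomeres carry the claws, and poor footing would look like weak attraction. However, each trimmed female keeps four intact legs and two shortened ones. To lower occupancy substantially, trimming would have to stop her perching, which is unlikely on mesh or a paper-covered plate, though more plausible on bare, vertical metal. Injury could also dampen flight or the response to carbon dioxide, since handled females have no wound. These are small distal cuts followed by a humid night of recovery, so I would expect little effect.

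On your assumption, sketch all three trimmed groups at about the handled level, with low occupancy at 26°C and a similar rise at 36°C after the puff. Any deficit should be small. Use a surface with good purchase and count only live females able to fly. A large drop confined to one leg pair, despite normal flight and perching, would be a reason to revisit the antenna-only assumption.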